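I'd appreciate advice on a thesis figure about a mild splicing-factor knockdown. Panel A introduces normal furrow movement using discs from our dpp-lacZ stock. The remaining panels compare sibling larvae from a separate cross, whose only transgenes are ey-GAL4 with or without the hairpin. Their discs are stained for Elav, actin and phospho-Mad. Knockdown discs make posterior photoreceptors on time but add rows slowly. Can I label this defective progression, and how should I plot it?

Yes, that label fits. There would be reason to hesitate if dpp-lacZ were in the knockdown animals, since it can deepen a partial defect even when it does nothing visible to controls. In your figure it appears only in the introductory panel, and the experimental siblings never carried it, so it calls for no extra crosses.

Show the early posterior photoreceptors as evidence of initiation. Then plot row number against larval age for both sibling classes, with one point per animal, and present phospho-Mad intensity alongside it from identically processed discs.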